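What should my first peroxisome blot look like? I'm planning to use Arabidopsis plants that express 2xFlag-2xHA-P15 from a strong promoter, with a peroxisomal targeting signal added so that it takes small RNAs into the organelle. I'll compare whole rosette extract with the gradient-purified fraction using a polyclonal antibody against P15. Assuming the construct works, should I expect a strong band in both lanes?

Plan to probe the fraction for the small RNA cargo, using plants with and without the targeting signal, because your blot may look almost empty even if the construct works. Expect plenty of fusion in total extract and possibly very little in peroxisomes. Using anti-P15 does not protect you from this. Untagged P15 with its native signal is readily seen there, although the tag is not established as the reason for the difference.

Prepare peroxisomes from the two lines side by side and check that they contain comparable hydroxypyruvate reductase. Choose a known cargo that you can detect in total RNA from each line, and look for it in each preparation. For the fusion blot, try increasing loads, going above what the marker needs. Should you need a stronger band, compare tagged and untagged versions with identical signal, loading and antibody, and try dropping the tag if the untagged one is stronger.

With no detectable protein or cargo, import remains unproven. With cargo only in the targeted line's peroxisomes, keep that line however faint its band.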